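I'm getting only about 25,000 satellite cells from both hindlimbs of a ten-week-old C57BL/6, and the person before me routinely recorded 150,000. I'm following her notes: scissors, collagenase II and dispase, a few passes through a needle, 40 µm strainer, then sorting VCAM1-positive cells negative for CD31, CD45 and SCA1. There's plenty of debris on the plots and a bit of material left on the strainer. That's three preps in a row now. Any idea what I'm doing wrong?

My best bet is incomplete release, with satellite cells still attached to fibre fragments that end up on the strainer. Mincing and trituration vary a lot between people and rarely make it into notes. I'd check these in order:

1. The tissue may need more mechanical work. Mince to a paste with pieces under 1 mm, keep it agitated at 37°C, and finish with about ten slow passes through a 20 gauge needle, avoiding foam. Rinse the strainer with 10 mL of medium.
2. The enzymes may be weaker than hers. Compare lots and dose by activity. A common scheme is 700 to 800 U/mL collagenase II in 10 mL for 60 minutes, a wash, then about 100 U/mL collagenase with 1 U/mL dispase for 30 minutes.
3. You may be losing cells in the washes. Dilute the digest to 50 mL, spin at 500 g for 5 to 10 minutes in a swinging bucket, and leave a few millilitres above the loose pellet.
4. The stain or sort may be missing them. VCAM1 is fairly dim, so try fresh antibody in a bright colour with a fluorescence-minus-one control. Check the abort rate too, since debris makes the sorter discard good cells, and dilute the sample if it is high.

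First, compare your files with hers. If all populations are down, suspect release or washing. If the others are normal and only VCAM1 has faded, suspect staining or overdigestion. If plenty fall in the gate but few are collected, look at the sorter.

On the next prep, redigest the strainer residue for 20 minutes, respin the supernatants, and stain each separately with counting beads to see where the cells went. Debris alone is normal for muscle.

If you still come up short, have someone experienced process one leg while you do the other, and confirm that her 150,000 came from one uninjured mouse using the same muscles.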